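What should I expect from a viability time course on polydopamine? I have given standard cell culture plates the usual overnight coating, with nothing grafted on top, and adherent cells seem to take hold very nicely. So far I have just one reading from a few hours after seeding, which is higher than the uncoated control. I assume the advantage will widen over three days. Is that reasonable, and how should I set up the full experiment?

Your early lead is more likely to reverse. After overnight treatment with 1–2 mg/ml dopamine at pH 8.5, the signal tends to exceed the control for about 12 hours, then fall below it between 24 and 72 hours. Stickiness and growth are separate properties. Contact with the coating helps cells attach but slows their cycling, and your control plastic is already a good growth surface. You end up with fewer cells, each about as metabolically active as before.

Here is how to test that.

1. Run uncoated and polydopamine-only wells side by side. If you add grafted collagen, which can raise the signal, treat it as its own group. Serum will not do the same job.
2. Include a range of dopamine concentrations and coating times, as light treatments may show nothing.
3. Keep seeding to about 4,000 cells or fewer per well of a 96-well plate, and go lower for longer runs.
4. Measure once within 12 hours and again on days one, two and three. Plot coated signal divided by same-time control, and see where it crosses one.
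5. Obtain cell numbers from DNA content and calculate blank-corrected signal per cell. This matters most for interpretation, since a matching value on both surfaces attributes the shortfall to cell number. A low total alone does not demonstrate cytotoxicity.
6. Look for reduced division using EdU, Ki67 or the S and G2/M fraction.
7. Quantify attachment by spinning inverted plates at 900 g for 10–15 minutes and calculating the share of cells remaining.
8. Rule out artifacts by incubating the reagent and its colored product on cell-free coatings, adding free particles to cells, and cross-checking with ATP. Particles can be harmless even when the coating slows growth.

The pattern was reproduced within one laboratory, with detailed proliferation evidence from marrow stem cells, but results elsewhere are mixed. Run a pilot to see whether your cells show it and by how much.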